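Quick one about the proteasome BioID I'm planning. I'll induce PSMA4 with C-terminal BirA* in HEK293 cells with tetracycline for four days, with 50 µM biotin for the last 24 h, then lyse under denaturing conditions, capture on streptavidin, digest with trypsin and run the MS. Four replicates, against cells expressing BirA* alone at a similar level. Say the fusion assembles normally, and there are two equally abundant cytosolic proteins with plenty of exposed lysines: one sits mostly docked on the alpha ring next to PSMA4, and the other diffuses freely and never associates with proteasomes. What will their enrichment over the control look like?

Enrichment here is a ratio of labelling by the tethered ligase to labelling by the free one. Protein abundance, lysine content and peptide detectability are the same on both sides for a given protein, so they largely cancel. What remains is how often that protein meets reactive biotin in each cell line.

One concern is that biotinyl-AMP released by BirA* could travel far enough to label both proteins alike. That would require it to spread through much of the cytosol before being consumed. In cells, labelling is concentrated within roughly 10 nm of the ligase, as the intermediate is rapidly diluted and lost to reaction. The docked protein spends most of its time at about that range, while the free protein passes through only briefly. Any longer-range labelling also occurs in the control, so it could compress the contrast but is very unlikely to erase it.

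The other question is whether that background really cancels. Similar expression does not guarantee identical ligase activity or distribution: free BirA* diffuses faster and may partition differently between nucleus and cytoplasm. However, both ligases have ample access to the cytosol, and labelling accumulates over 24 hours. The mismatch might shift a bystander's ratio by roughly twofold, which is small beside the advantage of being held next to the enzyme. It would also affect the background of both proteins in much the same way.

The docked protein should therefore be clearly enriched, plausibly severalfold to tens of fold as a rough estimate. The free protein may well be detected in both captures, but its ratio should lie near one, or somewhat below if the free ligase labels the cytosol more efficiently. Denaturing lysis prevents carry-over through intact complexes, so the difference can be read as proximity in the living cell.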